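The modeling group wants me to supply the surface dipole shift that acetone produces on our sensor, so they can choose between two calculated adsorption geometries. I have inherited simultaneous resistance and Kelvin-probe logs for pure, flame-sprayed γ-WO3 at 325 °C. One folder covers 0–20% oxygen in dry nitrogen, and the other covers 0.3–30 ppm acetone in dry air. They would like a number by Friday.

Undoped, flame-made γ-WO3 is what catches my eye. Its resistance and work function can relate non-monotonically under dry oxygen, possibly because adsorbed molecules add dipoles, so subtracting an oxygen calibration could even reverse my answer's sign. I'll check whether both rise reversibly, with ln R linear in φ. If they don't, I'll leave that folder unfitted and describe transduction from acetone alone, which may still follow ln(R/R_air) = Δφ/(mkT). That slope cannot isolate dipoles, so the modelers would get Δχ = Δφ − m_ref·kT·ln(R/R_air) across plausible reference slopes, even if both geometries survive.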